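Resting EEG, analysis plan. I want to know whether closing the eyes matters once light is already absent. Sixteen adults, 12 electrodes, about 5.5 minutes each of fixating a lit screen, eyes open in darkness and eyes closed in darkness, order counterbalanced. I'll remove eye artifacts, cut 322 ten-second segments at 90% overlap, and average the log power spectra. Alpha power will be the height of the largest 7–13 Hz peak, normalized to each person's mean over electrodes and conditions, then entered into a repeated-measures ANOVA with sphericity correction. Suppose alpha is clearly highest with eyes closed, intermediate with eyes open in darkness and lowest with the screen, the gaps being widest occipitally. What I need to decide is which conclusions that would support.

Let's start with the amounts. Our 322 segments, stepped by one second, span 331 seconds, so they fit the block. They represent only about 33 non-overlapping windows, but that is ample for a spectrum, and the ANOVA counts our 16 people, so overlap doesn't inflate significance. One normalizing value per person preserves the ordering of conditions.

Next we can compare timescales. Alpha responds to eye closure within seconds, while dark adaptation and drowsiness build over minutes. Those drifts could affect a block, but counterbalancing spreads them across conditions. A light leak would matter if it became visible as the eyes adapted, yet it would have to provide appreciable visual stimulation to explain a clear gap. That is unlikely in a properly darkened room, which we can verify after adapting.

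Could leftover eye artifacts do it? They are mostly frontal and below roughly 4 Hz, whereas our gap is occipital and near 10 Hz, so they fit poorly.

Provided the direct comparison of the two dark conditions holds, we can conclude that closing the eyes raises posterior alpha even without light. We can also conclude that viewing the screen suppresses alpha relative to open eyes in darkness, although that contrast combines light with fixation. We haven't identified whether closure acts through attention, arousal or eyelid and eye motor signals.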